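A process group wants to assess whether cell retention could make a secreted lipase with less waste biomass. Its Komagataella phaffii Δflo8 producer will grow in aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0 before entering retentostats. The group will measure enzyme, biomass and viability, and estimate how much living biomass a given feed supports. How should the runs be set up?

Switching at any time after five volume changes is customary, but that ensures only medium replacement. Near zero growth, glucose supply ≈ maintenance × viable biomass, so supportable biomass ≈ supply ÷ maintenance. In this strain, 18 chemostat days rather than 12 nearly double retentostat maintenance, and viability and biomass yield fall. By that balance, a delayed run builds less biomass because more glucose goes to survival, which could pass for a process improvement. Chemostat duration must therefore be both limited and equal: schedule every run to switch at about 12 days.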